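Challenging proteasomes with the chaperone Nas6 is supposed to show which subunit tails hold the complex together. Shortening the Rpt2 tail by one residue reveals nothing, possibly because the stump still makes contact. Only losing all three docking residues uncovers its role.

A scanner noise survey has a comparable weakness. Darkened lamps can go on interfering with MRI, probably through energised drivers, so their effect is missed until the breaker is opened. By different mechanisms, both nominal zeros go on behaving like the working thing.

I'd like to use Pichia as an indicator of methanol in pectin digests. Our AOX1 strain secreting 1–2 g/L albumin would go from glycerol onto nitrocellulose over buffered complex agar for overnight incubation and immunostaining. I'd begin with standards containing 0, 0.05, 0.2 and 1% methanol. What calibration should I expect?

The zero standard is my shortened tail or darkened lamp. Some albumin probably escapes once glycerol is gone, and a night's accumulation could saturate the stain. With the blank already at maximum, I'd have no range left, and methanol-free digests would look positive.

My starting expectation, on slender evidence, is a flat calibration, because so strong a secretor can be as dark at zero as at 1%. I'll pilot a reporter secreted at 10- to 200-fold lower levels, looking for speckles near 0.05% and clear staining near 0.2%. Empty-vector patches will define the blank, and the zero plates will incubate away from methanol vapour.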